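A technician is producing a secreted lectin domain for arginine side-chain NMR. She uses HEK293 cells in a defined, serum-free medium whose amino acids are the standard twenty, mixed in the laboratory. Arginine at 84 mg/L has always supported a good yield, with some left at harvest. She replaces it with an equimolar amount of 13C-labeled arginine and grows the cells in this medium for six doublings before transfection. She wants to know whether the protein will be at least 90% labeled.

**Question 1. When does supplying enough arginine for growth fail to give strong labeling?**

It can fail when the host makes its own, as ordinary E. coli does in glucose and ammonium medium. Despite feedback inhibition, incorporation there is sigmoidal, low through about 40 mg/L and above 85% at 80–120 mg/L. A biomass calculation gives roughly half the required dose. Findings differ among laboratories, so a small dose series is a sensible check for such cultures.

**Question 2. Should she raise her dose for that reason?**

No. HEK293 cells depend on supplied arginine in this medium, which contains neither serum nor the precursor citrulline. There is no appreciable synthesis to dilute the label. Her established concentration already meets demand, so the usual equimolar replacement is right.

**Question 3. What enrichment should she expect?**

After six doublings, the original unlabeled material makes up about (1/2)^6, or under 2%, of the cells. With highly enriched arginine, the product should comfortably exceed 90%. She can proceed and confirm this by mass spectrometry of arginine-containing peptides.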